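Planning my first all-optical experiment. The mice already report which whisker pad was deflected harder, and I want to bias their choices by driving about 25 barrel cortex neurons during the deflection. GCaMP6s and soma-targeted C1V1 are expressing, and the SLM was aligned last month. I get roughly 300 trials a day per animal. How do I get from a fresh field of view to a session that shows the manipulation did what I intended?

Build it in stages: map the cells, confirm you can drive them, then test behavior against a matched control ensemble. Allow two or three preparation days.

- Map a L2/3 field at about 30 Hz and 920 nm, keeping power near or below 50 mW because the imaging beam also excites C1V1. Collect 20 to 30 deflections per side and select cells by side preference.
- Check alignment by burning spots in a fluorescent slide, since a month is enough for drift. Register targets to the live image daily and between blocks.
- Screen 50 to 60 candidates with light alone, or more if needed, since few cells respond strongly to both light and touch. Start with 10 to 15 µm spirals lasting 10 to 20 ms, repeated at 20 Hz for 500 ms. Try 3 to 12 mW per cell with a low repetition rate laser, expecting to need more at 80 MHz. Keep the 25 most reliable at the lowest effective power.
- Make a control group of 25 untuned cells with similar light responses. An ensemble preferring the opposite side is better if you have enough cells, because it tests whether the direction of the bias follows tuning.
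- Run about 100 easy trials to maintain performance and 200 near threshold, split randomly among no light, target and control. Start the light with the deflection, keep reward rules identical, and reward equal deflections randomly.

To show that the stimulation worked, add about ten light-only trials at each end of the session. Report the fraction of targets responding and the response of neighbors against distance, excluding frames with stimulation artifacts. Also compare light plus deflection with deflection alone, separately by tuning. Well-driven contralateral-preferring cells tend to keep their full light response, while untuned and ipsilateral-preferring cells lose some to whisker-evoked inhibition. Check this during preparation, and if the groups diverge, match them on the activity light adds during deflection.

Expect to pool behavior across sessions. With about 65 trials per condition, the standard error on a choice difference is roughly nine percentage points, so plan on five to ten sessions per mouse and fit the psychometric shift. Run the galvos and shutter on every trial so sound can't cue the animal.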